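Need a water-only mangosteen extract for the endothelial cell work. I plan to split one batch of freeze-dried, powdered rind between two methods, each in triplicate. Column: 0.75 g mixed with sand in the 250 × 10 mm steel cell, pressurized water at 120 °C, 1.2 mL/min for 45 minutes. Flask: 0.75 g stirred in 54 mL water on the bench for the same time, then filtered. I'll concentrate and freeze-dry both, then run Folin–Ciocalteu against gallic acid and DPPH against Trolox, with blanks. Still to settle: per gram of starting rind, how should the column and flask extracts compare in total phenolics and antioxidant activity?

Both methods use 54 mL of water per 0.75 g of rind for 45 minutes, so they differ mainly in temperature and solvent renewal. At 120 °C, water penetrates the tissue faster and releases more procyanidins and other phenolics from the cell walls, while continuous flow maintains the concentration gradient. The flask recovers mainly the readily soluble fraction. Xanthones such as α-mangostin should remain poorly extracted in both.

Thermal degradation could work against the column, but it would have to destroy a third or more of the recovered reducing capacity to erase even a modest advantage. Anthocyanins will suffer, but they are a minor fraction. Dissolved compounds leave the cell within roughly 10 minutes, and cleaved procyanidins largely remain reactive in both assays.

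Heating can also generate browning products that respond in Folin–Ciocalteu and DPPH. At 120 °C, their contribution should be small beside that of such a tannin-rich rind.

The column extract should therefore be higher in both total phenolics and antioxidant activity per gram of starting rind, by a rough estimate of 1.5- to 3-fold, with the two assays moving together. Each result per gram of extract should be multiplied by its dry yield, since co-extracted pectin can dilute the column powder and hide its advantage.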